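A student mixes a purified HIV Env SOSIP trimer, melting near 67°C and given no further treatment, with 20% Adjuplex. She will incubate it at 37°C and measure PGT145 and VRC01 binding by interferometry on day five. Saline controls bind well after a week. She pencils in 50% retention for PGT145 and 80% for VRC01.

**Are her estimates reasonable?**

No, both will probably be undetectable. This carbomer-lecithin adjuvant can eliminate binding within three days despite thermostability, whereas saponin complexes leave about half after a week.

**Won't VRC01 still bind opened trimers?**

She should not count on it. Apex and CD4-binding-site signals fall together, suggesting general degradation, although the mechanism is unknown.

**What should she do?**

Evidence covers few trimers, so she should pilot 0, 2, 6, 12, 24, 48 and 72 hours alongside native gels, dividing each antibody's response by its own untreated starting value.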